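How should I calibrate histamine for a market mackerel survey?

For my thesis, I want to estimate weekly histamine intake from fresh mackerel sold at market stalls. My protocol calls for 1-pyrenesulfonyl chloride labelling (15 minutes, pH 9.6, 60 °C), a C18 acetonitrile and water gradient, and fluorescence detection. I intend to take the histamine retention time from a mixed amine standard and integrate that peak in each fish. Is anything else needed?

Yes, you have three retention times to find. With that protocol, histamine forms three well-separated peaks, all fully labelled and equal in mass. Putrescine, cadaverine, spermidine and spermine form one each, so a mixed standard is easy to misread.

Run histamine alone at two concentrations, with a reagent blank, at 350 nm excitation and 486 nm emission. Look across the entire gradient for peaks that scale and aren't in the blank. The doubly labelled product has [M+H]+ at m/z 640–641. Its last peak closely trails cadaverine, so aim for a resolution of 1.5 or higher.

Then add the three areas in every standard and sample. You'll get linear calibration, though it isn't known whether you gain anything over one peak. Check your line and repeat injections (around 4% RSD), and compare peak proportions in standards and spiked mackerel, since shifts could bias the total if responses differ.

Fish matrix also changes the slope, even with 1,7-diaminoheptane as internal standard. Base your intake figures on summed areas with standard addition, and report your own recovery alongside them.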